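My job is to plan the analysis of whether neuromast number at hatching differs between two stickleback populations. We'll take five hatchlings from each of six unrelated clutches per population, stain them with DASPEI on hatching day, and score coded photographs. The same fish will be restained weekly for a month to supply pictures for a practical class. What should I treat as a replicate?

Scorer bias would be the usual objection, but the photographs are coded.

The same animals meet the same label several times, and earlier labelling can sometimes spoil later readings. Repeated DASPEI is reported to make stickleback neuromasts stain unreliably, which could lower counts in a time series. The cause is unknown and results vary among labs, so anyone measuring such a series should check it against stage-matched siblings stained once.

To mislead me, though, it would have to act before my measurement. Number at hatching comes entirely from each fish's first exposure. The class pictures may well miss neuromasts, but they can't change a photograph already taken.

I'll keep the plan, with no extra cohort. I'll average the five hatching-day counts within each clutch and compare the populations using six clutch means each.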